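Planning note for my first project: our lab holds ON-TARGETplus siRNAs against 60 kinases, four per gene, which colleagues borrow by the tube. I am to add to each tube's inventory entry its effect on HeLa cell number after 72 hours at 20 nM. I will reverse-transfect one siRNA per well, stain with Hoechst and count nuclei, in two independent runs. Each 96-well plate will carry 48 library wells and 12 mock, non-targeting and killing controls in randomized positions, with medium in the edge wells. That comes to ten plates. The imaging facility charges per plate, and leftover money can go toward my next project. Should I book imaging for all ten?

Your 240 siRNAs at 48 per plate need five plates per run, so ten is right for two runs, and the controls fill the rest of the 60 inner wells. The question is whether a cheaper design would give you the same inventory entries.

Pooling each gene's four siRNAs would cut the job to four plates, but colleagues borrow individual tubes, and a pool cannot tell them what any one tube does. Nor can one siRNA stand in for its siblings, since they differ in knockdown and off-target toxicity. Those off-target effects would matter if you were claiming that a kinase controls growth. You are recording what each reagent does to HeLa cell number at 20 nM, so they are a legitimate part of the result.

Dropping the second run would halve the bill, but each entry would then rest on a single well, with no way to distinguish a pipetting failure from a real effect. Repeating only the apparent hits would leave the entries reading "no effect" unconfirmed, and borrowers will rely on those too.

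Filling the edge wells would bring you down to six plates, but evaporation over 72 hours can alter growth there, which matters with only two measurements per tube. A 384-well format would also save plates, though working out a reliable small-volume transfection on your first project could easily consume the saving. Failed transfections and plate-to-plate drift are already covered by the killing, mock and non-targeting controls on every plate.

Each saving puts the reliability of the entries at risk, while your design carries little risk of wasted imaging. Book all ten plates.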